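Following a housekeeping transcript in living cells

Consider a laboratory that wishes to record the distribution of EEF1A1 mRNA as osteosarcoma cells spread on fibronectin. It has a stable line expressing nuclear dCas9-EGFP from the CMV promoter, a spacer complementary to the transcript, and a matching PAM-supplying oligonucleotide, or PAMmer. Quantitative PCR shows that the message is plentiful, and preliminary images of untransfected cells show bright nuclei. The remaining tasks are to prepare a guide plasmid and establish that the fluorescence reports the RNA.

Put three to six complete guide cassettes on the plasmid, preferably starting with six. Each needs its own U6 promoter, spacer, scaffold and Pol III terminator, and for an abundant message all may share one spacer. The customary single cassette can produce no visible labeling in a CMV line, apparently because most of the protein never receives a guide. This idle protein lodges in nucleoli, while excess escaping the nucleus raises the background.

**Assemble the array.** Repeats are difficult to synthesize, so connect the units by Gibson assembly through distinct linkers. Add CMV-mCherry with a polyadenylation signal to identify transfected cells. Maintain the construct in a recombination-deficient strain and confirm the number of units. Prepare one-unit and three-unit plasmids too, with non-targeting counterparts for every size.

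**Restrain the protein.** The existing line is usable with an array, but Tet-On expression is cleaner. Induce 12 hours before transfection with roughly 1 µg/mL doxycycline, titrating for detectable nuclei and unlit cytoplasm in the absence of guide.

**Label and measure.** Introduce the plasmid with the PAMmer, without which relocation is incomplete. After about 24 hours, image some 100 marker-positive cells for each condition and evaluate:

(mean cytoplasmic intensity − background)/(mean nuclear intensity − background)

Values should grow with array size and lie above the corresponding controls. Persistently bright nucleoli call for attention to guide supply before any change of spacer.

**Validate the signal.** Establish colocalization with smFISH and verify that the target's RNA and protein levels are undisturbed. Place any control mismatch close to the PAM, since distal ones may be tolerated.

Support for these copy numbers is narrow, coming chiefly from abundant transcripts in U2OS cells. Six is not an established optimum, and some expression systems manage with one. The size series shows what a particular line requires.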